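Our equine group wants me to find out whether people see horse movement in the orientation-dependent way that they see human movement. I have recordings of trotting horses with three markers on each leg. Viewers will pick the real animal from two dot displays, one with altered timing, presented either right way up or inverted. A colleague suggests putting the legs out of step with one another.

Putting legs out of step sounds like a test of whole-body perception, but each leg would remain believable. With human figures, that manipulation gives roughly equal thresholds across orientations, whereas disrupting joints inside limbs makes upright viewers about twice as sensitive. I could wrongly conclude that horses are seen differently.

My displays will use three randomly selected legs and no head. The altered horse gets its own excerpt, lasting S, about 1.5 seconds. I will pick three time offsets from −kS/2 to +kS/2 and reuse them in every leg, randomly permuted over its markers. Each marker then appears where it was at t plus its offset. To hinder tracking, only half will be lit at once, for staggered spells of 120 milliseconds.

I will staircase the strength k separately by orientation, flipping both alternatives together, and take the inverted-to-upright ratio of 75 percent thresholds.

Support for this contrast comes from human fighting displays, and trotting may behave differently. I will therefore also pilot one offset per leg, at equal duration, before interpreting any null result.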